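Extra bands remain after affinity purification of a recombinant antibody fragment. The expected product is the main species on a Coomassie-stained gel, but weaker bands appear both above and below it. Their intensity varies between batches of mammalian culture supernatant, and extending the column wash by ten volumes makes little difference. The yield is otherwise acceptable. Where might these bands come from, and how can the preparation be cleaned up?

Most likely these are variants of your product, which bind the resin and so survive washing. Bands above are usually disulfide-linked dimers or glycoforms, while those below are clipped product or, for a Fab, free light chain.

Run reduced and non-reduced samples side by side, blot for the fragment or tag, and include a mock purification from untransfected supernatant.

1. Upper bands that vanish on reduction are disulfide-linked species. Remove them by size exclusion on Superdex 75, or 200 for fragments of 50 kDa and above.
2. Lower bands that blot suggest clipping or free chain. Harvest above 80% viability, keep the supernatant cold with protease inhibitors, and use CH1 affinity resin for a Fab.
3. Bands that also appear in the mock are host or serum proteins, especially likely with nickel resin. Change the wash composition to include 0.5 M NaCl and, for nickel, 20 to 40 mM imidazole. With bovine serum, especially adult, even Protein L can carry over IgG and kappa chains (about 150 and 50 kDa non-reduced). If an ELISA confirms bovine IgG, pass the neutralised eluate over Protein G and keep the flow-through, provided your fragment doesn't bind it, as Fabs often do.
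4. Upper bands that collapse with PNGase F are glycoforms and can often stay.

I would add size exclusion regardless, loading under 2% of the column volume and pooling narrowly. If similarly sized bands persist, try a shallow cation exchange gradient and identify them by mass spectrometry. Add 20 mM iodoacetamide to non-reduced samples before heating, since disulfide scrambling can itself create bands.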